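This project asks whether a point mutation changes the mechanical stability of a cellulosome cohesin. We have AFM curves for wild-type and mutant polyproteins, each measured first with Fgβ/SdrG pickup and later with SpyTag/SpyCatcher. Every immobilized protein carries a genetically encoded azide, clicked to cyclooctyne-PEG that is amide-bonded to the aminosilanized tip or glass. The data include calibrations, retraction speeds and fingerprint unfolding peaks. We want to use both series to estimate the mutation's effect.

The analysis will follow the standard unfolding-force workflow. A move to covalent pickup needs extra attention when proteins are held by untreated maleimide-thiol adducts. Those anchors probably toughen through ring hydrolysis over repeated reversible pulls, so tethers loaded only once can fail earlier. Here, both ends are attached through triazoles and amides. Neither contains a maleimide adduct, so we will make no allowance for that effect and schedule no hydrolysis control.

1. We will convert deflection to force using each cantilever's calibration.
2. We will retain single-tether curves with the full fingerprint and identify cohesin unfolding by its contour-length increment.
3. We will obtain loading rates by multiplying retraction speed by the slope of force versus piezo displacement immediately before each peak.
4. Within each series, we will estimate the difference in median unfolding force between variants at matched rates, with bootstrap intervals. We will combine the estimates if they agree.
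5. Cohesins that remain folded will be included as lower bounds, set at their tethers' detachment forces.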